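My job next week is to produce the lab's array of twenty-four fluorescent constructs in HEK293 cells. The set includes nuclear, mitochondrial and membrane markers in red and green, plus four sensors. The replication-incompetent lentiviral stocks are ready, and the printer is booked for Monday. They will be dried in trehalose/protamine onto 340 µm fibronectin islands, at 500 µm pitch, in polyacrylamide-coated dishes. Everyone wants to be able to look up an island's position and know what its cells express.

The decision that matters most is how I handle liquid on Monday. Instinct tells me to wash away free vector first and floating cells later, especially with just 160 µm between islands. But that instinct assumes the vector dissolves and diffuses freely. It appears instead to stay mostly on the surface, transducing whichever cells settle on it. Either wash can worsen cross-contamination, perhaps by dragging vector or poorly anchored cells to a neighbour. I will skip both.

My schedule is as follows.

1. I will lay out every construct twice, scatter vector-free islands through the grid, and put different colours or localisations next to each other so that strays are obvious.
2. The printed dishes will wait on ice and be seeded on Monday. I won't freeze spares, as that costs a good deal of transduction.
3. I will gently pipette cells in complete medium onto the unrinsed array, at about 40% confluence.
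4. The dishes will stay untouched at room temperature for 30 minutes.
5. I will move them steadily to 37 °C and 5% CO₂, with the original medium and any floating cells still in them. The polyacrylamide will keep growth on the islands.
6. I will image on Wednesday or Thursday, when changing to imaging buffer is fine. By Friday the cells will be forming mounds that come off easily.
7. I will estimate contamination on the vector-free islands as fluorescent cells divided by all cells.
8. For the sensors, I will confirm that each island's cells respond together, and give less weight to pixels with a discordant time course before averaging.

If the blanks light up, I will look at my pipetting and at overgrowth first. The case against rinsing is thin, and I have no figure for how much harm it does. Should anyone want a wash, it will have to beat unrinsed dishes from Monday's own print run.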